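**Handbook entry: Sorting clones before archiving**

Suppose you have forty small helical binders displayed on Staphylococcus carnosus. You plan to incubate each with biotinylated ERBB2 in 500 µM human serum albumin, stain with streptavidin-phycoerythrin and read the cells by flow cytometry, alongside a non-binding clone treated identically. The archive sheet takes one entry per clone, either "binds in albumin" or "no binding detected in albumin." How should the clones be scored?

Score each clone against the non-binder in the ordinary way.

1. Confirm what the sheet asks for. In this system, high albumin raises the signal of proteins that keep binding ERBB2. Interpreting the shape of an albumin titration therefore takes an unrelated ERBB2 binder that does not bind albumin, run at every concentration. Your sheet asks only for yes or no, so that extra clone is unnecessary.

2. Stain the candidates and the non-binder with the same mixture, and wash them alike, so that the background applies to every sample.

3. Set the positive gate from the non-binder. Non-binders stay at background in high albumin, so the rise will not carry an inactive clone over the threshold.

4. Leave brightness rankings off the sheet, since a strong signal in albumin does not establish improved affinity.

5. Enter "binds in albumin" for each clone clearly above background and "no binding detected in albumin" for the rest, and then archive the set.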